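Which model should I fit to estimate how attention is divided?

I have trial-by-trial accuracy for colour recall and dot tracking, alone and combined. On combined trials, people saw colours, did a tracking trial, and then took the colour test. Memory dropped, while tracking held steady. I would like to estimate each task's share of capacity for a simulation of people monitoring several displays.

Best answer: The usual approach converts those accuracy losses directly into shares, but your schedule may have produced the imbalance. Tracking inside a memory delay can pass its cost to memory, even when both are calibrated. Your simulation would then treat tracking as free.

Collect new data first. Start both tasks simultaneously, present both probes simultaneously, and then announce one randomly drawn question. Fit your model to each task's logit(single accuracy) minus logit(dual accuracy). The supporting evidence is modest, so compare both schedules in your own observers before trusting the shares.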